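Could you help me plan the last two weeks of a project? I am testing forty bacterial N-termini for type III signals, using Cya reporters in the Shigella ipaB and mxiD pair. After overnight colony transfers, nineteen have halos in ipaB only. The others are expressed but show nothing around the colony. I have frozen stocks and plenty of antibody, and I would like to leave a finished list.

Most people would try a longer exposure or a prediction program, then declare the remainder negative. Neither can exclude secretion, since both colony blots and software miss real signals. Spend your time testing all twenty-one in liquid culture.

In week one, collect cells and medium from both strains during exponential growth. Concentrate the medium roughly 25-fold relative to the cells and blot for Cya, with proven secreted and non-secreted reporters alongside. For every construct, confirm that cAMP receptor protein stays with the cells and that ipaB releases IpaD.

In week two, quantify unsaturated bands. With medium intensity S, cell intensity P and a medium-to-cell ratio c of culture volumes loaded, the exported proportion is (S/c)/(S/c + P). This matters because a faint band beside a massive cellular pool is no evidence of a signal. Your reference reporters must stand in for a validated threshold.

List clear export exclusive to ipaB as positive, and absent or negligible export as negative. Keep anything with mxiD release, failed expression or faulty controls undecided, and recheck the negatives' start codons.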